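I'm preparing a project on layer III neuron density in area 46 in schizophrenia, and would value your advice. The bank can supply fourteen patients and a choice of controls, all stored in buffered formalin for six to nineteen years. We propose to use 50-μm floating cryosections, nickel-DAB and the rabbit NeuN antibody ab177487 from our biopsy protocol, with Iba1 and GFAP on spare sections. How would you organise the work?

Get the mouse monoclonal Abcam ab104224 before you use any of this tissue. It continues to show abundant neurons through twenty years of fixation. At the same dilution, ab177487 is strong at one year but nearly blank from five, and all your donors are past that point. Its performance in biopsies cannot vouch for it here.

Retrieve in pH 6.0 citrate, with the tubes in boiling water for 20 minutes, and cool on ice. Use ab104224 at 1:5,000 for 18 hours at room temperature, remembering to change to an anti-mouse secondary.

Reports from different labs disagree, so spend a few adjacent sections from the nineteen-year material on comparing the two antibodies. Include a briefly fixed positive control and a no-primary control. Unless yours labels plentiful neurons at both durations and keeps up with ab104224, replace it.

Six years and nineteen years are also not interchangeable, since NeuN, Iba1 and Nissl weaken with storage and GFAP can intensify. Ask the bank for a control of similar fixation length for every patient.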